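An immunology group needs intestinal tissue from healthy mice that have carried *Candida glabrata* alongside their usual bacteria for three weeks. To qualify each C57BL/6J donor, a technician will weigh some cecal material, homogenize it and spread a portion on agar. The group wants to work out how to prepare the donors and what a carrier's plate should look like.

A plate's expected count equals the burden multiplied by the mass plated. Untreated, chow-fed mice gavaged once with 10⁸ cells can retain roughly 10³ CFU/g of cecum at three weeks. Plating 5 mg therefore yields about five colonies, and a routine tenfold dilution often yields none. So plate undiluted homogenate and keep the water plain, since boosting counts with antibiotics disrupts the bacteria. That burden comes from one facility, however, and mice elsewhere can clear comparable doses within days, for reasons unknown. Confirm day-21 carriage in several pilot cages before counting on donors.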